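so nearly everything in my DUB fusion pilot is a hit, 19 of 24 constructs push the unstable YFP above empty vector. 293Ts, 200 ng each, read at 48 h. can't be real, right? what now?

The increases may be real, but I doubt you have 19 specific hits. At 200 ng in 293Ts, binding alone or excess DUB can stabilize a reporter, and empty vector controls for neither.

1. Lower the dose first. Take three strong hits, two middling ones and a negative, and try 2, 6, 20, 60 and 200 ng. Keep reporter and total DNA constant, and read at 24 and 48 hours.

2. On that plate, include the recruiter alone and fused to an inert, DUB-sized protein. If these raise YFP too, binding is contributing, and the inert fusion becomes your baseline.

3. Normalize to a stable second color, ideally from the YFP transcript. If both colors rise, suspect transfection or general expression. By flow, compare medians at matched expression.

4. Rescreen all 24 at the lowest dose that separates your best hits from the inert fusion. Then make catalytically dead and untargeted versions of the survivors. A convincing hit beats both at similar protein levels, with a reproducible twofold margin as a reasonable starting cutoff. If dead matches active and your recruiter is a tight nanobody, protection by binding may be hiding real catalysis. Retest both with a weakened nanobody, such as vhhGFP4 R35Q, before dropping that DUB.

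Today, rank the existing data by effect size, since a few standouts above a broad 1.5-fold cluster would suggest a shifted baseline with real hits on top. If most still pass the controls, your reporter may simply be easy to rescue, and a stronger degron should separate them.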